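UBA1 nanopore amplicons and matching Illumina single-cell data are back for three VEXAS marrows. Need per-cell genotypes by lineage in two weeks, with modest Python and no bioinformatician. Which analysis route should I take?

Use Oxford Nanopore's wf-single-cell through EPI2ME to get a BAM tagged with cell barcodes and UMIs, then count alleles at each patient's known variant with a short pysam script. Start with three reads and 80% agreement per UMI. In men, UBA1 is hemizygous, so one good UMI gives a provisional call. Leave conflicting cells unassigned.

Consensus alone can overcall mutants, so identify mutant lineages using only barcode and UMI pairs assigned to UBA1 in the Illumina BAM, leaving sparse lineages unresolved. Keep the full set for comparing expression within mutant lineages.

Annotate the Illumina data with Scanpy and CellTypist, then join by patient and barcode, watching for the "-1" suffix. Report mutant, wild-type and uncalled cells per lineage, and check that requiring two UMIs preserves the pattern. T cells should be nearly all wild type, so they estimate background in both sets.

Run one marrow first and inspect variant coverage in IGV, as Met41 is far from the 3' end. If the workflow rejects your amplicon structure, try nanoranger.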